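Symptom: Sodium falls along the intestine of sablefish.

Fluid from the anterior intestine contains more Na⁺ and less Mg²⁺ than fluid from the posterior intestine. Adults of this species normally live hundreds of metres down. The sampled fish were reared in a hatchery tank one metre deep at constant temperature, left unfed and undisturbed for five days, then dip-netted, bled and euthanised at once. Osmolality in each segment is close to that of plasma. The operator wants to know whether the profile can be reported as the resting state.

Possible cause to consider: A profile like this can be an artefact when fish are hauled from depth. Several minutes of being dragged upward probably pushes seawater into the anterior intestine, adding NaCl and diluting Mg²⁺. Such fish need to recover at habitat temperature before they can supply resting values.

Diagnosis: These sablefish came from a tank one metre deep. They were never towed through the water, so that cause is absent, whatever depth their wild relatives occupy. The osmolalities agree, because intrusion would tend to lift anterior fluid well above plasma, by something like 100 mOsm/kg.

Action: Keep the samples and proceed with the ordinary analysis. No additional holding period or comparison group is needed. Summarise each ion by segment, and test the segment effect with fish as a random effect, since each animal supplied several samples.

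Reporting: Present the values as resting concentrations in fasted hatchery fish, stating temperature and salinity. Falling Na⁺ with rising Mg²⁺ can be read in the usual way, as consistent with salt and water absorption along the gut.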